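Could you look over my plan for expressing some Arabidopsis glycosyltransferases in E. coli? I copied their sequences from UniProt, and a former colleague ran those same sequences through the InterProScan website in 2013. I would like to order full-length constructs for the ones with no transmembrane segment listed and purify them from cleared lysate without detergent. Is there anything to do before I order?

Your sequences were unchanged UniProt entries submitted in 2013. The website could then silently drop helix predictions for exact matches, reportedly over licensing, so your shortlist may contain anchored enzymes. Before ordering, run TMHMM and SignalP directly on each complete sequence. Alternatively, make InterProScan recalculate by disabling lookup or conservatively changing one residue in a scratch copy, clear of termini, hydrophobic stretches and catalytic motifs. Order from the originals. Evidence for the fault is limited, so try a known UniProt membrane protein both ways. Helices appearing only after editing reveal it.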